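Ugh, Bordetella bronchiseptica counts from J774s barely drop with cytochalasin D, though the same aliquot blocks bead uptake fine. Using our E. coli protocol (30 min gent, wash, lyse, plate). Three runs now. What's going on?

My best bet is that you're counting extracellular bacteria that survived the gentamicin. B. bronchiseptica sticks tightly to cells, and killing it in 30 minutes can take about 1 mg/mL, ten times the usual E. coli dose. Cytochalasin doesn't stop attachment, so those survivors would swamp any drop in uptake.

1. Test the kill first, since the dose may vary by strain. Treat your usual inoculum in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes, alongside your current conditions, then wash and plate everything. Take the lowest dose that reproducibly leaves no colonies. Confirm it on cells infected on ice, where bacteria bind but aren't ingested, since a clean final wash misses attached survivors. If gentamicin falls short, test polymyxin B at 50 to 100 µg/mL for an hour.

2. If killing is complete, check that cytochalasin stays in throughout infection, because it reverses quickly on washout. Pretreat for 30 minutes and keep it in until the kill is finished.

3. Look for cell loss or LDH release in the vehicle wells. B. bronchiseptica is cytotoxic to J774s, and leaky cells admit gentamicin, flattening the difference. Skip any spin, as forced contact speeds damage. If they're still damaged, try an MOI of 10 for 30 minutes.

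Should the counts still match, do inside/outside staining with and without cytochalasin. That shows directly whether the bacteria are getting in despite the drug. Use it to confirm a drop too, since high gentamicin doses might reach internal bacteria.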